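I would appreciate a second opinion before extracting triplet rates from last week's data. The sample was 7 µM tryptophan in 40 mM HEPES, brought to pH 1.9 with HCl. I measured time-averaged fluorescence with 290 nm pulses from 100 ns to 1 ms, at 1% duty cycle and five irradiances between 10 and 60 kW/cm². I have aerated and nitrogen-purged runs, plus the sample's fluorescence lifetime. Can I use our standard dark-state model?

Yes, you can. That model gets into trouble when acidic tryptophan has little or no buffer, because a rise at 0.5–10 µs, attributed to slow light-driven protonation changes, then obscures the triplet. Your solution already contains 40 mM HEPES. Even at pH 1.9, that makes proton exchange about forty times faster and its contribution negligible. You need neither new samples nor a protonation term.

Fit all five irradiances jointly with a triplet, a radical relaxing in roughly 60–100 µs and a slower dark state. Provided you are below saturation, set the triplet build-up rate to b = σΦ·τ·kisc, using your excitation rate σΦ and measured lifetime τ. Share the intersystem crossing rate kisc across curves, and allow a separate triplet decay rate kt for each gas condition. The triplet component then has amplitude b/(b + kt) and rate b + kt.

Inspect the residuals as usual, and expect a larger, slower triplet component after purging. Report the rates as those of the microsecond triplet, since a protonated triplet lasting about 26 ns falls below your time resolution.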